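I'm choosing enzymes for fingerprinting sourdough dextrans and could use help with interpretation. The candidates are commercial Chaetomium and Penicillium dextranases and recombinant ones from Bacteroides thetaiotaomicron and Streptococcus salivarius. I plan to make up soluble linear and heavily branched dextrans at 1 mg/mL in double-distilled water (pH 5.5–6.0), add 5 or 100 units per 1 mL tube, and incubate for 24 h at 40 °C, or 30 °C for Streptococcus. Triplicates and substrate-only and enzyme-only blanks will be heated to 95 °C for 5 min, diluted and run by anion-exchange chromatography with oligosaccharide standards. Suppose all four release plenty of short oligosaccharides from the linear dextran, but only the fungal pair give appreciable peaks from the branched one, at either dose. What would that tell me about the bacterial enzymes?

My first question is whether the bacterial enzymes had a fair chance in unbuffered water. A pH of 5.5 to 6.0 is reasonable for these dextranases, and both release plenty of product from linear dextran under the same conditions. For pH to explain the result, the branched preparation would have to shift it enough to stop both enzymes even at twenty times the dose. That is unlikely for a neutral polysaccharide at 1 mg/mL. The linear result likewise argues against inactive enzyme or unsuitable temperatures.

I also consider what the chromatography could miss. A few cuts in a large dextran would leave big fragments that do not resolve as short oligosaccharide peaks. I therefore couldn't claim there was no cleavage at all, but that limitation hardly affects your choice, since fingerprinting requires resolvable products.

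I would conclude that the bacterial enzymes are active but much less tolerant of this dextran's branching, most likely because they need longer uninterrupted stretches of α-1,6-linked glucose than it provides. The lack of improvement from 5 to 100 units over 24 hours points to a shortage of suitable sites. I would choose the Chaetomium or Penicillium preparation for fingerprinting heavily branched sourdough dextrans, keeping the bacterial enzymes for largely linear ones or as complementary probes of unbranched stretches.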